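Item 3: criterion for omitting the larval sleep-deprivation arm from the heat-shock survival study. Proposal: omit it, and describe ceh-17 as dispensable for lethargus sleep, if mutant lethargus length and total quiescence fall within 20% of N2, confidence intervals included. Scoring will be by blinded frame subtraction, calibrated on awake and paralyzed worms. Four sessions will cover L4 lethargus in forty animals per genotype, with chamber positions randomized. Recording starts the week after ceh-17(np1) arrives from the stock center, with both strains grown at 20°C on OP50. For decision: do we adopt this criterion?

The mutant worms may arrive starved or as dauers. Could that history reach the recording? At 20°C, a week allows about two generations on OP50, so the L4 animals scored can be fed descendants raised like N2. Feeding does nothing about their genetic history, however. Is ceh-17 the only difference between these strains? A week leaves no time for repeated backcrossing, so any other variant fixed in the stock enters every recording. A match to N2 could mean either that the gene is unnecessary or that something else compensates for its loss. Confidence intervals cannot distinguish those explanations, and thinking about the design will not reveal which is true.

What a small amount of experimental data indicates is that this stock can have near-normal total quiescence, with a deficit emerging after outcrossing while lethargus length stays the same. A background allele it carries, fln-2(ot611), may be the suppressor, but other variants have not been excluded. The direct check is to record the original and outcrossed mutants side by side.

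Do not adopt the criterion for the newly arrived stock. Backcross it to verified N2 for about four rounds, and confirm by genotyping that the resulting line has np1 and lacks ot611. Then record forty animals each of that line, the stock and N2. Retain the arm and withhold the word dispensable unless the outcrossed line meets the 20% margin.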